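Judging the position of one hidden arm is not always independent of the other arm, even when the answer is given with a pointer that an experimenter moves. Vibrating the biceps tendon makes the elbow feel more extended than it is. When both forearms lie hidden, still and parallel in front of the body, also vibrating the other biceps shrinks this illusion by about 2–3°, roughly a fifth. The influence largely disappears when the other forearm is rotated outward. When both arms are vibrated, using a pointer instead of matching one arm with the other is therefore not enough to isolate one arm's position sense.

1. To study one arm while the other is also vibrated, rotate the other forearm outward until it is perpendicular to the judged one, keeping its elevation. This removes most of its influence, though a small effect may remain. Vibrated alone, that arm has about the same illusion in either posture.

2. To study the interaction, keep the forearms parallel and compare trials with the other vibrator on and off, always vibrating the judged arm. Workable conditions are forearms 30° above horizontal and vibration at 70–80 Hz and about 1 mm. Measure the illusion as the change from an unvibrated judgement to one made 30 seconds into vibration.

3. Keep the other arm's posture the same across conditions unless it is the variable under study. The likely reason posture matters is that the brain partly uses the difference between the arms' muscle stretch signals when they are aligned. Distraction or tactile interference from a nearby vibrator remains an alternative. Rotation helps either way.

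4. If your setup differs and you need to know whether the other arm matters, compare judgements with its vibrator on and off in your usual posture, vibrating the judged arm in both conditions. Use randomised, rested trials within participants, with enough people to distinguish a shift of about 2° from zero.

The effect is known for the left arm's influence on the right in young men during prolonged biceps vibration. It isn't established for visible or moving arms, other muscles or brief vibration, nor is the benefit of a smaller rotation. With neither arm vibrated, or only the judged arm, the other arm's posture makes little difference to average judgements, so ordinary pointing remains reasonable there. When both arms are vibrated in parallel, expect an illusion about a fifth smaller than with the judged arm vibrated alone, and rotate the other forearm outward unless that interaction is what you want to measure.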